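A fly larva that makes too little moulting hormone may manage one more moult when fed cholesterol, the hormone's raw material. This looks like rescue, and suggests a cholesterol shortage. Yet a broadly weakened pathway can get that far, probably on residual enzyme activity, and then stall.

Similarly, a preparation of a human zinc-finger protein may glow from its tag and give the right band on a blot, yet reveal no preferred DNA sequence in a binding selection. The reason is unknown. In both cases, passing an easy test is mistaken for passing a harder one.

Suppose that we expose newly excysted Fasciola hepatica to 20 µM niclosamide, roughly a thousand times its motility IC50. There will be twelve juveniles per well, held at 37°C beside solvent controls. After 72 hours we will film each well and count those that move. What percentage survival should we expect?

The plan observes one event and draws its conclusion about a more demanding one. Such a substitution inflates success, because everything that stops between the two is counted as having finished.

Here stillness corresponds to the extra moult or the correct band, and death to full development or DNA recognition. The films should show no movement, inviting an answer of zero. But with this drug, motionless juveniles can keep intact membranes and active enzymes for days, even at this dose. Many, perhaps most, may be alive, although the evidence is too thin to supply a percentage.

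Neither complete nor potent immobilisation estimates killing. Report the films as motility inhibition, and measure survival separately. Straight after filming, wash the same juveniles three times in phosphate-buffered saline at 37°C. Incubate them with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in the dark. Score green-only animals as viable and red-only animals as dead, listing ambiguous ones separately. Survival is the viable count as a percentage of all those examined.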